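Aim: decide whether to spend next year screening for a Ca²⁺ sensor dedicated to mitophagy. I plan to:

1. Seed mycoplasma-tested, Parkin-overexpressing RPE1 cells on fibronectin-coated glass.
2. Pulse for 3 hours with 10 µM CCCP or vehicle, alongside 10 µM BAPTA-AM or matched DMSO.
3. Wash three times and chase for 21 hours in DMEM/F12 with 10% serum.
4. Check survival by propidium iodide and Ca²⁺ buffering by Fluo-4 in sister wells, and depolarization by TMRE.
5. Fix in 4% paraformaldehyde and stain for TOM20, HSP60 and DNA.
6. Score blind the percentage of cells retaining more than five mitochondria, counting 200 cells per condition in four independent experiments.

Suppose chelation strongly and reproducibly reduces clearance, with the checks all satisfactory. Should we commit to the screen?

A year of screening would rest on the idea that BAPTA-AM blocks clearance by binding Ca²⁺, so I want to see what else could produce that result. Simple toxicity is reasonably covered by propidium iodide. TMRE addresses the possibility that the chelator prevents depolarization. Scoring both TOM20 and HSP60 guards against mistaking proteasomal loss of an outer membrane protein for removal of the organelle. Mitochondria could recover during the chase, but substantial clearance in the CCCP and DMSO wells would show that the pulse was sufficient.

The harder problem is the compound itself. Ester loading can concentrate BAPTA inside cells far above the applied 10 µM, and the trapped product can persist after washing. It binds zinc and iron, its hydrolysis releases formaldehyde, and it can disturb microtubules and glycolysis independently of Ca²⁺. Glycolysis matters especially here, because cells exposed to CCCP depend on it for ATP. An energy shortfall could impair PINK1 synthesis, ubiquitination and autophagy while leaving the cells alive. Fluo-4 would still show buffering, TMRE would still fall, and the result would repeat every time. Matched DMSO reproduces none of this chemistry, so I consider it a serious alternative.

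Even a real Ca²⁺ requirement would not establish a dedicated sensor. Autophagosome formation and lysosomal fusion also use Ca²⁺, and counting mitochondria a day later cannot separate those shared steps from something specific to mitophagy.

I would not commit on this result alone, and would make two additions. First, run a closely matched BAPTA analogue with very weak Ca²⁺ binding, also as the AM ester, confirming that it loads but does not buffer. If it blocks clearance too, the case for Ca²⁺ largely disappears. Second, test whether the same BAPTA exposure blocks starvation-induced autophagic flux. I would screen only if the analogue spares clearance and general autophagy remains largely intact. I am confident that the present design risks a misleading positive, though unsure which explanation will prevail.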